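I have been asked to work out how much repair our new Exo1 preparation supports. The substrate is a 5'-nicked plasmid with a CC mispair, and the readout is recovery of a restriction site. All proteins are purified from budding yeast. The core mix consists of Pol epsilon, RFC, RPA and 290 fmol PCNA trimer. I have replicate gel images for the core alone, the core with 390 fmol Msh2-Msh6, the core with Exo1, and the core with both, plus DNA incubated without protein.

Before subtracting anything, I should ask whether the core-only lane is a fair background. It is unfair when abundant Pol delta restores the site by displacing the nicked strand, giving product with one slow, flap-bearing fragment. Msh2-Msh6 shuts that route down through its PCNA interaction, with no need to bind the mispair. A slight molar excess over PCNA drives the yield nearly to zero until a nuclease is added, so subtracting the core would remove signal that the complete reaction never contained.

My ratio is 390/290, about 1.3, which would be enough. But the polymerase in this mix is Pol epsilon, which does not displace strands. There is no displacement product to suppress, and I have no reason to expect a dip. Ordinary background subtraction is right, so I will proceed as usual.

First, I will check that the images are unsaturated and correct each band for the local gel background.

Second, I will calculate the fraction cut in each lane by dividing the summed intensity of the two product fragments by the intensity of products plus unrepaired DNA. I will confirm the fragment sizes against the ladder as I go.

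Third, I will look over the controls. The core alone and the core with Msh2-Msh6 should both sit close to the protein-free sample, which shows how much of the substrate could already be cut.

Fourth, I will subtract the core-only fraction from the complete reaction within each replicate. Multiplying by the input amount of plasmid converts that to femtomoles repaired.

Fifth, I will treat the lane with Exo1 but no Msh2-Msh6 the same way, to show how much product forms without mismatch recognition.

Last, I will report the mean and spread across replicates, with the Exo1 dose and incubation time. This job needs no extra PCNA titration.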